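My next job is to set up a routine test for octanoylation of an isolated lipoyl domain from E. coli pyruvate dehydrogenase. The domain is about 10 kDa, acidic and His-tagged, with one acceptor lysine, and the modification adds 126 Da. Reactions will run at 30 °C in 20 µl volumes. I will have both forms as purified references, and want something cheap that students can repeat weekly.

I am tempted to cross off methods by arithmetic, since the gain is barely over 1%. But that treats migration as a function of mass, in just the class of protein where it is least dependable. Small acidic proteins pick up SDS poorly and often run far from their predicted positions. With this domain, then, the arithmetic could make me discard a usable assay without trying it.

His-tagged E. coli GcvH shows that the risk is real. The same 126 Da makes it run visibly faster on 12% SDS-PAGE, which separates its forms better than a 12% native gel does. Nobody has established why, so I have no grounds to promise the same direction, or any shift, for a different acceptor. Nor does that ranking cover denser native gels.

I will keep SDS-PAGE as a candidate and let my references decide. On both an SDS gel and a native gel, I will load apo domain, octanoylated domain and an equal mixture, raising the acrylamide percentage if this smaller protein runs too near the front. A useful gel should show two clean bands in the mixed lane. If SDS does better, the students will quench directly in SDS loading buffer to 1×. They will read the lower band as product only if the octanoylated reference runs there.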